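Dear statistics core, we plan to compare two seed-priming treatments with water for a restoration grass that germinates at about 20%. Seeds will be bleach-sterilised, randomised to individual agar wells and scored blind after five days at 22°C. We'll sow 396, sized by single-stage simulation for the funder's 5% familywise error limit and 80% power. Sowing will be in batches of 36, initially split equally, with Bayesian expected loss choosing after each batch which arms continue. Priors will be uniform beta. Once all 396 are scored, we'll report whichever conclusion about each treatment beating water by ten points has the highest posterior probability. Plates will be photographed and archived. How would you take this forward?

My first thought concerns the seeds. Bleach could alter dormancy, and five days may reward speed more than eventual germination. All arms share those conditions, though, so they define the question without biasing the comparison. Individual wells also limit interference between seeds.

The final rule deserves a closer look, because choosing the more probable conclusion amounts to declaring success above 50% posterior probability. With 132 seeds per arm and 20% germination, the standard error of a difference is roughly five points. A ten-point margin is about two standard errors, so two ineffective treatments could plausibly give a familywise error near 5%. However, a treatment sitting exactly at the margin would pass about half the time, so it matters which null the funder means.

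What troubles me more is that the simulation describes a different experiment from the one you will run. The first decision rests on twelve seeds per arm, with only two or three germinating in each. A good treatment could be dropped through bad luck and never recover. If water is dropped after a poor start, its low estimate is frozen and flatters both treatments. Uniform priors also pull small arms towards 50%, although that fades in arms that continue. Expected loss does not automatically control error rates, and reaching 396 seeds does not restore the original guarantees. Blind scoring and archived photographs would look faultless throughout.

I am confident that the 5% and 80% figures are unverified for this design, though I cannot tell how far off they are. Before sowing, I would make one change: simulate the whole procedure, including the batches, loss function, arm dropping and final rule, and use that to set the posterior threshold and sample size. The scenarios should cover neither treatment working, only one working, and effects at the ten-point margin.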